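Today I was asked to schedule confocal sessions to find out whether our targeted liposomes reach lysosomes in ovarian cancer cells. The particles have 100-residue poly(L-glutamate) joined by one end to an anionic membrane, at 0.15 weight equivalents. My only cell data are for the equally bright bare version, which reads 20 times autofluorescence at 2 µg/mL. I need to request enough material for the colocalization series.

Normally I would copy the bare-particle dose, but that assumes the coating cannot take binding away. Densely end-grafted poly(L-glutamate) can remove about nine tenths of association, probably through a hydrated brush. I could then mistake barely visible particles for poor lysosomal targeting.

Using background + r × (bare total − background), with relative association r = 0.1, I get only about three times background. I will request enough for 20 µg/mL, plus a preliminary plate.

That plate gets untreated cells, bare liposomes at 2 µg/mL and grafted ones at 2, 6, 20 and 40 µg/mL. After background subtraction and brightness correction, the grafted-to-bare ratio of signal per dose in the linear range gives my r. I will interpolate an imaging dose and check viability and wash residue before booking anything. The tenfold estimate comes from one line, more lipid may not compensate, and association alone does not establish internalization.

If signal stalls, I will propose adsorption over poly(L-arginine), which can boost association, although trafficking may change. I won't reuse this r for other polymers, since hyaluronan grafts can help in CD44-rich cells.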